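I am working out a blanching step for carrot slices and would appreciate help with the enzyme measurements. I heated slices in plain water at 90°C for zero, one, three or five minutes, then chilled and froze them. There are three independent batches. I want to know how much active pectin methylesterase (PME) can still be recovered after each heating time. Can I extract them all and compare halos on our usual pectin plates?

Yes, that design answers your question. It would fall short if your treatment regulated PME through its surroundings, as salt appears to, because extraction would replace those surroundings and hide the effect. Your slices were heated in plain water. Enzyme that heat has irreversibly denatured stays inactive after extraction, so the difference you care about reaches the plate.

Extract equal tissue masses in equal volumes of one buffer. Load equal volumes too, since heating changes how much total protein dissolves and matching protein would distort the comparison. Put all four heating times from a batch on the same plate, with a thoroughly boiled extract as the blank and a dilution series of the unheated extract as the standard.

Incubate overnight at 37°C, stain with ruthenium red, and measure halo areas. Read each sample against the dilution curve, because area is not directly proportional to activity. Report the percentage of unheated activity remaining, with its spread across batches, and describe any missing halo as below the detection limit.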